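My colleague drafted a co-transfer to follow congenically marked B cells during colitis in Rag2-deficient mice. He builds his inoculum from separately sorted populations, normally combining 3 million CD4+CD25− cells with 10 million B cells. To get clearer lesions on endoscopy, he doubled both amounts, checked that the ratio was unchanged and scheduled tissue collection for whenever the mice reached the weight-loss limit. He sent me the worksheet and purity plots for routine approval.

I would change the dose before approving this. Sorting the populations separately does not help once they are recombined. His syringe would hold about 6 million conventional CD4 cells, ample B cells and the Foxp3+ cells that pass through a CD25-negative gate. As with large doses of CD25-depleted spleen, that combination can rebuild regulatory T cells and prevent colitis. The unchanged ratio offers no assurance, and his collection day might never come.

He should return to 3 million CD4+CD25− cells, verifying absolute doses by multiplying the viable count by the fractions from a CD4, CD25, Foxp3 and CD19 stain. Since he needs the B cells, a higher T cell dose would call for excluding Foxp3+ cells with a reporter, which risks deaths before four weeks.

Evidence for the exact threshold is limited, so any increase should first run beside his usual mixture. He should compare blood Foxp3+ frequencies among CD4 cells on days 14 and 28, and fix histology near day 28. Weight gain and high regulatory frequencies cannot by themselves establish protection.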